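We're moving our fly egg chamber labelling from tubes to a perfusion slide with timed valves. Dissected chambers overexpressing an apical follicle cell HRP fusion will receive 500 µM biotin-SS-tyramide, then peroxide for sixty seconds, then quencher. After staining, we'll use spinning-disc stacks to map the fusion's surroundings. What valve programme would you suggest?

Deliver the quencher 15 seconds after the peroxide. At 500 µM, a full minute predominantly labels the basement membrane of these cells, micrometres from your fusion, whereas the brief reaction gives mainly apical label. If fluid exchange is too slow, load 10 µM substrate for 30 minutes and keep the minute with 1 mM peroxide.

Since the slide changes your preparation, try both settings, co-stain fusion and biotin, and collect unsaturated stacks through the whole epithelium. Blank controls alone cannot validate the location. Save a programme that concentrates biotin at the fusion.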